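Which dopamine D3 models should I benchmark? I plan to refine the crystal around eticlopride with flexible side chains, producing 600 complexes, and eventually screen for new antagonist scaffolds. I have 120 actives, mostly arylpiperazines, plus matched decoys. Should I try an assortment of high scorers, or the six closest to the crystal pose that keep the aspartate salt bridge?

The second route makes resemblance to one known success a condition of entry. When real successes can lack that resemblance, they vanish as a class, and the survivors seem to vindicate the condition. Immunologists meet this when they demand 50% inhibition from an antibody: one that reproducibly levels off at 35% is recorded as inactive.

Your entry condition describes eticlopride, which won't be there during screening. Refinement favours its own chemical family, and most of your actives belong to another. A complex with a flipped ligand or no salt bridge can screen best, probably because its pocket suits different chemistry. You could discard it and conclude that refinement doesn't help.

Take the assortment, but choose it systematically. Keep about 25 complexes by equally weighted, normalized docking and protein-quality scores. Cluster their interaction fingerprints, starting at a Jaccard distance of 0.6, and benchmark the top member of every cluster, even clusters of one. Odd poses can also screen badly, so confirm your choice on reserved actives. Include the crystal, and keep it if it wins.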